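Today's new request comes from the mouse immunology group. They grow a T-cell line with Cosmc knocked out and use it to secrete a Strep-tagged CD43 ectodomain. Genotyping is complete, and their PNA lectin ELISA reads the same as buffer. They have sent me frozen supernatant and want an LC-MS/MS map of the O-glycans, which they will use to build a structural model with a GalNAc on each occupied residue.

What did the edit actually remove? Only the chaperone. These cells still have C1galt1, so I expect mostly Tn but can't exclude a little core 1. The ELISA doesn't close the question, because MS can pick up Gal-GalNAc in PNA-negative protein. If I search just for the sugar they plan to model, I'll hand their assumption back to them looking like a result.

The key decision is therefore the glycan list. From the outset I'll put Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da), both variable on Ser and Thr. CD43 is densely glycosylated, so I must let the two coexist on a peptide and set the cap high enough to occupy every site.

The prep has to preserve whatever is there. I'll use the Strep tag, with Jacalin as a fallback since it takes both forms. The VVA column stays in the fridge, as it would skew things toward Tn. I'm not planning a sialidase step, so if m/z 274.092 or 292.103 turns up, I'll extend the list by 291.0954 Da per NeuAc.

Before believing a core 1 match, I want to see m/z 366.140 and a precursor sitting 162.0528 Da above the equivalent all-Tn peptide. I'll acquire EThcD for placement, since a galactosylated core 3 has the same mass as core 1 with a Tn nearby. Anything I can't place gets flagged as ambiguous. Afterward I'll comb the spectra for unassigned hexose spacings, including an intact spectrum if I can get one. Peak ratios will be rough because these species don't ionize alike.

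I may find nothing. The evidence is thin, other labs' experience is uneven, and this mouse line needs its own check. I'll also tell the group that if later experiments demand protein free of core 1, they should target C1galt1 and send me that material to confirm.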